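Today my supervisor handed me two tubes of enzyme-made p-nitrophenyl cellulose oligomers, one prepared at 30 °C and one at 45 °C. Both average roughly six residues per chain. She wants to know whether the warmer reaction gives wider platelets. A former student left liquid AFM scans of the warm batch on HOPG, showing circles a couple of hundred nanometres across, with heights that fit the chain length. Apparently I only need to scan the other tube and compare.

These particles can have the right height while their outline depends on what they lie on. HOPG yields soft, round objects with unreliable tracking, whereas mica yields rigid sheets only about half a nanometre taller. So I cannot credit those circles to the warm reaction, and I need new images of both tubes on mica.

For each, I'll put 60 µL at 4 mg/mL in water onto a newly cleaved square centimetre and leave it to dry for 16 hours. Next morning I'll rinse, clear the drops with carbon dioxide, and ring it with nail polish. Once that hardens, I'll add 220 µL of pH 5.0, 50 mM sodium acetate and tap lightly with a 0.25 N/m probe.

Only sheets lying alone and unchanged by a second scan will count. If crowding forces me to load less, both tubes get the same reduction.

I don't know whether surfaces reshape the material or pick out different assemblies, and the evidence is slim. My conclusion will therefore concern widths on mica after drying and rewetting.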